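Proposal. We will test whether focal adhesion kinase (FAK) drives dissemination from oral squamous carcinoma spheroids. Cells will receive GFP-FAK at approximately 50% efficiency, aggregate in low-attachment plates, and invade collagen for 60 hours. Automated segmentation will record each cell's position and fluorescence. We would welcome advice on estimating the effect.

Review. Your expressing and non-expressing cells will grow intermingled, so the most convenient control may not be normal. Controls that already show the phenotype conceal it, as in conditional Atf4 mice whose inserted DNA disables the gene before any deliberate deletion.

Here the compromised group would be the GFP-negative cells. On the limited evidence available, they account for most detachment after FAK transfection, for reasons unresolved. Measured against them, FAK would appear to inhibit the dissemination that it promotes.

Since the sign itself is at stake, please budget for separate GFP-only spheroids, matched for size and efficiency. For every transfection, report the difference between cultures in detached fraction, first overall, then among positives and among negatives.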